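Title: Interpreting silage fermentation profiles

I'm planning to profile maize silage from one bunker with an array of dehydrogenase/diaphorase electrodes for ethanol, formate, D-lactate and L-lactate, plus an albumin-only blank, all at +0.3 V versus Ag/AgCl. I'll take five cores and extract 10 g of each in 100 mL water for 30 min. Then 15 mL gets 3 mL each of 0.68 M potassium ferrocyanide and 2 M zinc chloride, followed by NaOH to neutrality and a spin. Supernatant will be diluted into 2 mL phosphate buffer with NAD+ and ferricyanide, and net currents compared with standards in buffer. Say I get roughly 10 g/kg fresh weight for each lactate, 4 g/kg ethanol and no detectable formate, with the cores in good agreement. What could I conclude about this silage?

You could conclude that the sampled silage has undergone a normal, substantial lactic fermentation, consistently across your cores. Total lactate is about 20 g/kg fresh weight. Assuming 30–35% dry matter, that is roughly 6–7% of dry matter, with ethanol at roughly 1.2%, both reasonable for well-fermented maize.

Equal D- and L-lactate is typical of a mixed population of lactic acid bacteria. The modest ethanol fits some yeast or heterofermentative activity, and undetectable formate gives no sign of a formic acid additive or marked enterobacterial fermentation.

Could the extract distort readings against buffer standards? It is unlikely to do so enough to matter. The albumin blank subtracts directly oxidisable material, including phenolics and leftover ferrocyanide. Clarification removes protein, neutralisation and phosphate precipitate most excess zinc, and dilution weakens any remaining inhibitors. Each lactate is roughly 10 mM in the initial extract, so these are strong signals, and even a 10–20% bias would leave the interpretation intact.

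The profile therefore indicates a good, lactate-rich fermentation with only modest ethanol formation.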